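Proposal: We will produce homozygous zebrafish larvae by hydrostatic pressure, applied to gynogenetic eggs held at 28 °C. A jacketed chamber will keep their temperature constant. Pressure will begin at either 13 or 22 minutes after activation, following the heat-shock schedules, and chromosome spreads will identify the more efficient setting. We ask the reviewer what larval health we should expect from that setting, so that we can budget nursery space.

Review: Incidental warming in the chamber is the obvious objection, and the jacket answers it.

My concern is that timings are borrowed, and then assessed solely on the change they are meant to produce. An embryo's ability to recover from an insult is a separate property, which can rise and fall between neighbouring stages. Optimizing one property needn't optimize the other.

Spreads will establish doubling, but cannot supply the health forecast requested. The chosen setting could fill far fewer tanks than its efficiency suggests, and the authors might dismiss pressure without having tried its best timing.

With heat, both proposed starts are poorly tolerated. Embryos fare best at about 18 minutes, during a roughly two-minute pause between the completion of pronuclear fusion and the first prophase. As the cause is unknown and the pattern is untested with pressure, this only tells us where to look. I recommend a pilot on several clutches, with starts every two minutes from 12 to 24, plus 13. Record clean stalls, normal embryos at one day and inflated swim bladders at five to seven days, and base the budget on healthy larvae per egg treated.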